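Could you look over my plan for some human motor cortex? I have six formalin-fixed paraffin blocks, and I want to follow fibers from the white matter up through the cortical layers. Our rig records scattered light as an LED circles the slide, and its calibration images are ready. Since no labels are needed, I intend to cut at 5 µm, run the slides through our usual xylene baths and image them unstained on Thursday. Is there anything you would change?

Yes, move the imaging ahead of the xylene. Dry the sections below the wax's melting point and scan them still in paraffin, setting the exposure on those bright slides. Wax probably heightens refractive index contrast around fibers, and it lets you read both cortex and white matter. After xylene, your orientations would fade into noise where fibers enter the cortex, and staining would bring back only some. This benefit is not yet well quantified, so confirm that neighboring sections show matching, coherent cortical directions before you dewax any.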